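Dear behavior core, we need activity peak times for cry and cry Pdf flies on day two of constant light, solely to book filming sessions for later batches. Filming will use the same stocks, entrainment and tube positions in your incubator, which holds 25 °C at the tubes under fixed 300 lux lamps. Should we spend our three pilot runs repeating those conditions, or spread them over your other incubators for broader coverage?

Heating by the lamps is the usual worry, but temperature is controlled at the tubes. Your plan does resemble a risky one, in which a difference found at one setting is assumed to hold at others. For reasons still unknown, cry Pdf flies peak after cry controls in dim light and before them in bright light, so one intensity cannot establish which way PDF loss shifts activity.

That error arises only when the result is carried beyond the lighting that produced it. You will film under the very lamps used for the pilot, so the timing at 300 lux is exactly what you need.

Put all three runs in that incubator, with about 30 flies per genotype. We'll fit the day-two peaks, center each booking on that genotype's circular mean, and use the spread among flies and runs to set its length.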